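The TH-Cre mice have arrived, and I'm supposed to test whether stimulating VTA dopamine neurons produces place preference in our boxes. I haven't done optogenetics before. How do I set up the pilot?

Start with real-time place preference, which gives an answer in one session. Use about eight TH-Cre mice with AAV5-EF1a-DIO-ChR2-eYFP and eight Cre-positive littermates with DIO-eYFP. Inject 500 nl unilaterally at roughly AP -3.2, ML 0.5 and DV -4.4 mm from bregma, and cement a 200 µm fibre 0.3 mm above. Practise with dye first, and allow four weeks for expression.

Habituate the mice to the patch cord and rotary joint for three days, then record a 15 minute baseline. Next day, run 20 minutes in which occupying one side triggers 473 nm light in 5 ms pulses at 20 Hz, about 10 mW at the tip. Counterbalance sides and reverse them in a later session. Measure power daily and shield the connector so that stray light isn't a cue.

If you need conditioned preference, pair one chamber with stimulation and the other with none for 30 minutes each daily over three days, using brief trains. Then test without light.

Finish by checking fibre placement and overlap with TH staining, since TH-Cre also labels nondopaminergic cells near the midline. If the behaviour is flat, suspect placement, expression or light delivery first. Stimulating 90 minutes before perfusion lets you check activation with Fos.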